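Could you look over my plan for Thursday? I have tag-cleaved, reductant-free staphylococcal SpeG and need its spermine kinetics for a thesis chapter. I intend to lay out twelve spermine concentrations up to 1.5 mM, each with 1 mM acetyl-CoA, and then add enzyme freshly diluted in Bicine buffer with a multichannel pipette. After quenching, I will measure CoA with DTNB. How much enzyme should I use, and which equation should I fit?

Keep spermine with the enzyme through every dilution, pre-incubate at each test concentration, and start with acetyl-CoA. Spermine also binds between SpeG subunits and appears to prime the enzyme. Your planned order could understate efficiency roughly a thousandfold and make the curve sigmoidal.

Use 70 mM Bicine pH 8.0, 40 mM NaCl, and 0.01% Triton X-100. Prepare 100 µg/mL enzyme in 4 mM spermine, then 40 nM monomer in 0.4 mM spermine. Dilute twentyfold into twice each final spermine concentration, counting about 10 µM final carryover. Pre-incubate 50 µL portions, extending the wait until rates stop changing, then add 50 µL of 2 mM acetyl-CoA. This gives 1 nM enzyme. Quench within five minutes at 22°C, cutting time or enzyme to keep consumption near 10%.

Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ) against spermine concentration S, and compare with n = 1. Expect a hyperbola with half-saturation, K, in the tens of micromolar. Priming is mechanistically unproven and may not explain the whole gain, so include otherwise identical unprimed wells and report your addition order.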